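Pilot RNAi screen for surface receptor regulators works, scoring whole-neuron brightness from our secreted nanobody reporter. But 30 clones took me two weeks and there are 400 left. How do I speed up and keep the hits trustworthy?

Before scaling up, check what brightness means. A continuously secreted nanobody accumulates in endosomes, so whole-neuron signal can reflect uptake and degradation more than surface receptor. Knock down AP-2 or dynamin: if neurons become dimmer and smoother, brightness alone will call some hits backward.

Then I'd run it in two tiers.

1. Rescore your pilot images for outline intensity and puncta separately, normalized to a cell marker if you have one. Automate this in Fiji or CellProfiler.
2. Make the first pass coarse. Image one identifiable neuron in roughly 8 to 10 animals per clone, with fixed settings, short stacks and saved stage positions. Subsample the pilot data to see how few animals suffice.
3. Stagger batches of 40 to 50 clones, growing one while imaging another. Assuming this is worm feeding RNAi, use multiwell plates, synchronized animals and several pads per slide. Two batches weekly would finish in about five weeks.
4. Include negative, receptor knockdown and endocytosis controls in every batch, score blind, and normalize within batches.
5. Retest roughly the top 10%, in either direction, in triplicate. Sequence those clones and check that nanobody secretion is unchanged.

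Confirm survivors with a mutant or independent RNAi, plus a surface-specific measurement such as a pHluorin tag. If time is still short, start with genes expressed in your neuron.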